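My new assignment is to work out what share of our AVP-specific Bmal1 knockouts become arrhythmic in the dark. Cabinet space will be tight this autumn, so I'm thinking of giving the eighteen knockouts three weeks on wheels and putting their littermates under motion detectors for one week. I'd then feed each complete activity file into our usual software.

I should give both genotypes the same assay, about four dark weeks and one shared late scoring window. My shortcut confounds genotype with protocol. In one line like ours, most knockouts' wheel rhythms disappear after some 10 to 20 days, which whole-file scoring could hide. Their home-cage movement mostly seems to stay faintly rhythmic, though I can't assume wheels cause the difference. Results aren't uniform across labs, so ours need checking. I'll run balanced batches with and without wheels, all under detectors, before I call this line arrhythmic.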